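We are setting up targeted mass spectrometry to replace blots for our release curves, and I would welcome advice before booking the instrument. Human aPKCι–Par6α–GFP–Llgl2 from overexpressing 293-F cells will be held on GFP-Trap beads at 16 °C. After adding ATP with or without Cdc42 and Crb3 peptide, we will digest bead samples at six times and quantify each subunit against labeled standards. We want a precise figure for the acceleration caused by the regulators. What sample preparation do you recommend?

The step that matters most comes before digestion, and it is loading the complex with Mg-ADP. On freshly washed beads, ATP alone releases some four fifths of the aPKC–Par6 in the first few minutes. Both curves would drop almost at once, and a more precise detector would not restore the missing contrast.

Preincubate with 10 µM ADP in buffer containing 10 mM MgCl2. Start release with 100 µM ATP, adding 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide to the regulated arm. This recipe works, though nothing yet shows it to be optimal. Spread your samples over about 15 minutes, by which time regulated release should be complete while the ATP-only arm stays largely bound. Express aPKC and Par6 relative to Llgl2.

Report faster dissociation of preloaded complex. The regulators probably speed ADP release, but counting subunits cannot demonstrate that.

Beforehand, blot mock-treated and preloaded beads after 2.5 and 15 minutes in ATP, with and without regulators. Book the instrument once the complex holds in ATP alone and comes off when the regulators are included.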